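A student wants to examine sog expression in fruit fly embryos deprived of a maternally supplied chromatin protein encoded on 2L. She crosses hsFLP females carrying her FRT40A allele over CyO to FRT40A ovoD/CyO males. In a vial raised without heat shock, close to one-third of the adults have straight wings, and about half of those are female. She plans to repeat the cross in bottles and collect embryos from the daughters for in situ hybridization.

Embryos in such experiments come from germ cells that become homozygous mutant through FLP recombination, losing the ovoD transgene that otherwise blocks oogenesis.

Question 1: When does this selection fail to provide any mothers?

It fails when the mutation is lethal over the ovoD chromosome. This happens with grainyhead alleles and the common 2R stock, probably because the insertion disrupts grainyhead. Clones must then be made another way, using an FRT GFP chromosome and hand-picking the GFP-negative embryos.

Question 2: Does her vial suggest that difficulty?

It does not. CyO homozygotes die, so full viability predicts one-third straight-winged adults, with straight-winged daughters making up one-sixth of the total. Her flies fit both expectations.

Question 3: How should she proceed?

She should use ovoD as planned. She can heat-shock larvae at 37°C for one to two hours on two consecutive days, mate the straight-winged virgins, and fix their embryos, while confirming that unshocked sisters are sterile. Fluorescence sorting would add labor for no benefit.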